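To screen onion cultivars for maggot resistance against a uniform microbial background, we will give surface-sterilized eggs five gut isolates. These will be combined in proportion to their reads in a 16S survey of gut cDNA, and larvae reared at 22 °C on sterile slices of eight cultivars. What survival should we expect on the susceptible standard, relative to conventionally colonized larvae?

The proposal measures the community in one unit and rebuilds it in another. Whenever members hold different amounts of the measured molecule, their shares of it misstate their shares of the population. Here cDNA reports ribosomes, while the inoculum is dispensed as cells, so a ribosome-rich genus will be oversupplied and its partners shortchanged. RNA can even change which genus ranks first.

I therefore would not assume conventional survival. In this insect, an RNA-based mixture can do worse than no bacteria at all, although the same strains in DNA-based proportions can perform about as well as the natural community. Deaths caused by the inoculum could then make susceptible cultivars look resistant. Other laboratories' results are mixed, so this is a possibility to test.

Please base the recipe on DNA from replicate gut pools. Set each strain's share to its mean abundance divided by the total for the five, and mix suspensions of equal viable density accordingly. Before screening, run the mixture on the susceptible standard beside natural-community and germ-free controls, scoring survival and weight by dish. If it falls short, reduce the dominant strain before replacing any isolate.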